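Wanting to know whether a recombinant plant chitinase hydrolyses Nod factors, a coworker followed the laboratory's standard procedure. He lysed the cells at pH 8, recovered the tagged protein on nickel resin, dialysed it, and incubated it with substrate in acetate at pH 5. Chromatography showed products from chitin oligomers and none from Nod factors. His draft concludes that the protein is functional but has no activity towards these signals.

The conclusion goes beyond the evidence. Chitin hydrolysis can survive a procedure under which Nod factor cleavage is undetectable. The assay pH may be unsuitable, or the protein may be unstable near its isoelectric point. Since the cause is unsettled, he should alter three things together.

The first is extraction, which should be cold and well away from the tagged protein's pI, at pH 7.5 if that is around 9. The second is handling. The eluate should immediately receive its own volume of glycerol, plus sufficient 500 mM sodium acetate at pH 4.0 to reach neutrality. Dialysis can be dropped provided the assay greatly dilutes the imidazole. The third is the reaction, which should use fresh enzyme in 25 mM potassium phosphate at pH 7.0, next to an empty-vector control.

This is a starting point known to suit one chitinase, and some relatives do work at pH 5. A continued negative calls for a comparison of pH 5, 6 and 7, more enzyme with carryover controls, and other Nod factor structures.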